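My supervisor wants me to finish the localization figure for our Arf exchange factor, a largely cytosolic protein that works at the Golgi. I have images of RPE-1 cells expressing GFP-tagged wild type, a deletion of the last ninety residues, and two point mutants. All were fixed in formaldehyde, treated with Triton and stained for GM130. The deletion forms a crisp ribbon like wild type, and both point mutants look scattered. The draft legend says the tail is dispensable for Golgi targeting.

Before I keep the word "dispensable," I need to know how much of the deletion sits on the Golgi in a living cell. A crisp ribbon can't tell me. If Triton removed the unbound pool, even a severalfold drop in targeting could leave that picture.

Don't the scattered mutants show that I would have seen a defect? No, they might target just as well as the deletion and simply respond differently to processing. They could even target normally and lose their grip during fixation. Reports go both ways and some proteins may be fine, so I'll view all four constructs before and after processing.

First I'll bring them to similar expression, close to the native level, and add a dish of GFP alone. To mark the Golgi, I'll give 1 µM BSA-complexed BODIPY TR ceramide for 30 minutes at 37°C, then wash and chase for another 30. I'll take live confocal images at 37°C, with the cytosol above background and the ribbon below saturation.

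Only the dye will define my Golgi mask, initially at five standard deviations above the image mean. The mean of the GFP channel will set cell outlines. Once I've inspected and tuned the masks, the rule stays the same throughout.

After background subtraction, percent targeted is 100 × summed GFP in the mask / summed GFP in the cell. I want about 25 cells per construct from independent transfections. Wild type is my reference, however modest its share, and GFP alone is my floor.

A value near that floor wouldn't prove zero binding, so I'll also knock down the endogenous protein and score Golgi structure and secretion with siRNA-resistant constructs. A crude membrane pellet won't help, since poorly targeted protein can still sediment.

Meanwhile, the legend will read: "The deletion is detectable at the Golgi after fixation; whether the tail is required for efficient targeting remains unresolved."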